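When does an amount tell you a rate? Yeast researchers measure cellular self-digestion by the build-up of an activated enzyme. In rich medium an active mutant can look ordinary, probably because each division shares the enzyme between two cells before much can collect.

Cell biologists meet the reverse problem when they inhibit p97, an enzyme that extracts proteins from complexes. All stages of the division cycle slow at once, so a nearly motionless culture keeps its usual proportions of cells in each stage. In either case, what is present reflects both entry and exit, and cannot report entry alone.

**Exercise**

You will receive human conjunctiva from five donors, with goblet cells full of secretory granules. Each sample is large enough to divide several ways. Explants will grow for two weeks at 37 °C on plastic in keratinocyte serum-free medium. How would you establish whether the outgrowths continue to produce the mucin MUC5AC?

**Solution**

Production is a rate, and these cells arrive already holding the product. Whereas the yeast seem to lose their signal too fast, granules may keep theirs too long, looking as normal as the stalled cycle does. Indeed, outgrowths can stain and secrete with no detectable MUC5AC message and hardly any full-size protein. Carried-over mucin is a plausible but unproven explanation. Halting division helps in yeast, but would not distinguish old mucin from new.

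Instead, bank RNA and protein from each donor's fresh epithelium, and harvest sister outgrowths on days 7 and 14. Run RT-qPCR against several stable reference genes, trusting a negative only if they and the day-0 target amplify. Blot reduced lysates from a 3–8% Tris-acetate gel for the smear around 500 kDa and above. Assay lysate and medium separately with the lectin UEA-1, using equal collection intervals and dividing by cell protein. Judge losses against day 0, and require every measure to hold up from day 7 to day 14.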